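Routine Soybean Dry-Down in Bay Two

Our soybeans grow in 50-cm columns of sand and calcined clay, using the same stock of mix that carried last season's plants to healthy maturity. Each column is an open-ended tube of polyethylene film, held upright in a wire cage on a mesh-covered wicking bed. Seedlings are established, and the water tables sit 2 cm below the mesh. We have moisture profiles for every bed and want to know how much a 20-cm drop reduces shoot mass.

1. Lower the water table by 20 cm in a randomly chosen half of the beds, keeping the columns as they are. Random assignment separates drought from bench position. Stunting and shallow rooting are a concern when wick-watered soybean grows against bare PVC, but these roots are already enclosed in polyethylene film. An unfamiliar clay would need testing for leaf necrosis and early death, whereas this stock has already raised a sound crop.
2. Hold the other beds at their present level, because they provide the baseline.
3. Allow about four days for drainage, then confirm that the profiles are steady and the lowered beds are drier. This shows that the treatment has taken hold.
4. Read the sight tubes daily, since a stuck valve changes the treatment.
5. Cut all shoots on the same day and dry them to constant weight, so that age and tissue water do not affect the comparison.
6. Calculate the percentage reduction as 100 × (1 − droughted mean / control mean). Estimate uncertainty with beds as replicates, because each bed has one water table.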